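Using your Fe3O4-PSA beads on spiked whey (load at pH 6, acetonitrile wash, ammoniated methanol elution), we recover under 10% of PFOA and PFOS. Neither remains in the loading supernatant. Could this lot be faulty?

A faulty lot is unlikely, because the acetonitrile wash is probably removing your PFAS. The empty supernatant suggests that capture is working. The likely causes, in order, are these:

- The wash is eluting them. Unlike a WAX cartridge, these beads can release most of their long-chain PFAS into plain acetonitrile or acetone without base, probably because retention is partly hydrophobic. Analyse any saved wash first. Then remove fat before loading and treat the organic solvent as your eluent, for example by sonicating 20 mg of beads in 2 mL of acetone for 30 seconds. If you need a wash, use 25 mM ammonium acetate at pH 4 to 5, adding 10 to 20% methanol only if you need more cleanup, and check it for losses.
- They are still on the beads. Old ammonia loses strength, and acetonitrile can precipitate protein into clumps that trap PFAS. Elute twice for five minutes with fresh 1 to 2% ammonium hydroxide in methanol, using about 1 mL per 20 mg and dispersing fully. If the beads clump, precipitate the whey first with three volumes of acetonitrile, evaporate most of the solvent from the supernatant, and dilute with water before loading.
- They are eluting, but their signal is suppressed. Dilute the extract fivefold and use labelled internal standards.

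To tell these apart in one run, take spiked whey and spiked water through your current method in duplicate. Analyse the supernatant, wash, eluate and a second eluate made with fresh reagent, adding labelled standards after collection so that losses stay visible. Also spike a finished blank whey extract, and include a whey pair with the aqueous wash. Use polypropylene tubes and skip filters, which can adsorb PFOS.

PFAS in the acetonitrile confirms the wash, while PFAS in the second eluate means incomplete elution. A low post-extraction spike indicates suppression or, if you added it before evaporation, possibly a drying loss. Good recovery from water alone points to the whey matrix.

If spiked water also fails with the aqueous wash and fresh eluent, the lot does become suspect, so send us the lot number and fraction results. A WAX cartridge after protein precipitation will keep your samples moving meanwhile.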